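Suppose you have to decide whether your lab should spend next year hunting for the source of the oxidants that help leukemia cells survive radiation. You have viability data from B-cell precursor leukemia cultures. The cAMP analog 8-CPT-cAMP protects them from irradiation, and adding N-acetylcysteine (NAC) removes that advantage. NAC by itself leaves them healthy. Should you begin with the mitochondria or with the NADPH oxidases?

Neither is justified yet. NAC and 8-CPT-cAMP together drive these cells into apoptosis without any radiation, apparently for reasons unrelated to scavenging. That killing looks just like lost protection, and a NAC-only control cannot reveal it. So repeat the experiment with 100 μM ascorbate as your antioxidant. First compare vehicle, agonist, ascorbate and the pair in unirradiated cells at 24 hours. Start hunting for an oxidant source only if the pair is harmless, oxidant levels fall, and protection weakens, and then only after a second compatible scavenger agrees.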